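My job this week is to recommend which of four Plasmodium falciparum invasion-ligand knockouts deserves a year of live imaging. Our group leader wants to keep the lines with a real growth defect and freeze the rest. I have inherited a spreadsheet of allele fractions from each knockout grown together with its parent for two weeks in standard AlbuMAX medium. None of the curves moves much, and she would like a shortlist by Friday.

Before discarding any line, I need to rerun the competitions in human serum and AlbuMAX side by side. A ligand's loss can be almost free in AlbuMAX yet severely costly in serum, so this spreadsheet could make me freeze our best subject. Friday's shortlist must be provisional.

I will supplement one RPMI base with either 10% compatible, non-immune serum or 0.5% AlbuMAX II, keeping lots and red cells constant. Every line gets two cycles alone in each medium to settle. Then I will pair each knockout 1:1 with its parent as synchronized rings in replicate wells, sampling from mixing through seven cycles. Using calibrated, quantifiable knockout fractions p, the cost is minus the slope of ln[p/(1−p)] against cycle. The cycle-by-medium interaction tests whether the supplement matters.

A reproducible cost in either medium earns a place, and we should image in that medium. Few ligands have been examined this way, so I will confirm candidates with another serum pool, red cell donor and clone.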